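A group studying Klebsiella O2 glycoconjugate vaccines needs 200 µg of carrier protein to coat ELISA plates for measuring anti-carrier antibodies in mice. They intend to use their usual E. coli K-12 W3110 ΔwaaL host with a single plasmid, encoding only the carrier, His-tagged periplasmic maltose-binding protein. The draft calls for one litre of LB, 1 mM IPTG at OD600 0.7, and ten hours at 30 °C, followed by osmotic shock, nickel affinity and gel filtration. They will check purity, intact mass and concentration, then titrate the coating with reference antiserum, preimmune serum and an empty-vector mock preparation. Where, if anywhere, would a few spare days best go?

The coating protein has to stand in for the carrier that the mice received, so what matters is whether it could differ in a way that antibodies would detect. Glycosylation is the first candidate, since any O2 sugar on the plate would let anti-glycan antibodies count as anti-carrier. A ΔwaaL host can accumulate lipid-linked glycan, but this one has neither the Klebsiella biosynthetic genes nor an oligosaccharyltransferase. Its only plasmid encodes the carrier, which will therefore be unglycosylated.

Maltose-binding protein will also come from two sources, because W3110 retains its chromosomal malE. The native protein is only modestly expressed without maltose and has no His tag, so it should pass through the nickel column. Any trace remaining would share the carrier's epitopes anyway. The tagged protein could itself be a mixture of precursor, mature, clipped and aggregated forms. However, osmotic shock favours the exported form, gel filtration removes aggregates, and intact mass would reveal a retained signal peptide or substantial clipping.

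Contaminants are not all equally visible to serum. Mice given a vaccine made in E. coli may respond to host proteins or lipopolysaccharide at levels that a stained gel would miss. The empty-vector preparation tests for that reactivity, while preimmune serum shows background binding. Protein adsorbed to plastic can also display different epitopes from protein in solution, but the reference antiserum titration tests it in the adsorbed form that the assay will use.

Yield leaves a wide margin. Periplasmic maltose-binding protein ordinarily gives milligrams per litre, so even poor recovery should exceed 200 µg. Ten hours of strong induction might cause some leakage or congest export, but optimizing it would only increase a likely surplus.

The spare days are not needed for this preparation. It should be made and checked as drafted.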